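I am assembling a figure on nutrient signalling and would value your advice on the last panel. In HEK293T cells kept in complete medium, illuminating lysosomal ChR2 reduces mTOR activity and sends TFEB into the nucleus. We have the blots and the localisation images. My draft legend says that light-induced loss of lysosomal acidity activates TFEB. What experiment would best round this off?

Measure the pH direction before keeping that legend. ChR2 triggers both responses while initially acidifying lysosomes. Despite conducting protons, it alkalinises them only with V-ATPase blocked.

Load 10 µg/ml pHrodo Red dextran for six hours, chase for one, and stimulate at 488 nm. Brightening means acidification, and reversal with bafilomycin A1 implicates the pump.

To raise pH without inhibitors, stimulate lysosomal NpHR3.0 at 594 nm and confirm that lysosomal pHluorin brightens. Then score TFEB afresh, because whether NpHR3.0 moves it has not been established.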